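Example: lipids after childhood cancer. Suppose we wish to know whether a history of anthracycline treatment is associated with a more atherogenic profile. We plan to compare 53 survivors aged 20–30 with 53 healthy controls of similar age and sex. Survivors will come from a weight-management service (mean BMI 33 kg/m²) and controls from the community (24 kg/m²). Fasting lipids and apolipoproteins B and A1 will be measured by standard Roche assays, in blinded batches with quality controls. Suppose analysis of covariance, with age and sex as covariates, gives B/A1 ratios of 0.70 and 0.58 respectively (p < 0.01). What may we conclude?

The measurement itself gives little cause for concern, since blinded, quality-controlled apolipoprotein assays are unlikely to create a gap of 0.12. The difficulty is how people entered the study. Your survivors come from a service that selects for excess weight, while your controls do not, and the groups differ by nine BMI units. Obesity and insulin resistance tend to raise apolipoprotein B and lower A1, both of which increase the ratio. To explain the whole gap, the ratio would need to rise by only about 0.013 per BMI unit, which is quite plausible. You could therefore get this result if anthracyclines had no effect at all. Adjusting for age and sex leaves that untouched, and the small p value does not distinguish the explanations.

You might argue that cancer treatment caused the weight gain, making it part of the effect. That may be true for some survivors, but recruiting at a weight-management service guarantees a heavy group either way. Adding BMI to the model is a useful sensitivity analysis, though limited overlap would make it depend on extrapolation, and it would not undo referral for metabolic problems.

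There is also the difference between anthracycline exposure and having had cancer. Steroids, cranial irradiation and other treatments can affect metabolism, and healthy controls cannot separate these influences.

You may conclude that these survivors attending a weight-management service have a more atherogenic ratio than these leaner community controls. You cannot conclude that anthracycline history is associated with that profile in survivors generally, and adiposity could well explain much or all of the difference. To answer your question, recruit from a survivor registry or general follow-up clinic regardless of weight, ideally including survivors treated without anthracyclines. If you must keep the present survivors, compare them with BMI-matched people without a cancer history from the same service.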